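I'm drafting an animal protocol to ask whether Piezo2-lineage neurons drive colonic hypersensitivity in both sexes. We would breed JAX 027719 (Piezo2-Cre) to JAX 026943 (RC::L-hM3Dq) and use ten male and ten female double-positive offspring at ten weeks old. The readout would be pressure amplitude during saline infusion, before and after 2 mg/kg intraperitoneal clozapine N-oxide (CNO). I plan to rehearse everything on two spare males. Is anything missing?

The design needs to change, because that injection will kill your females. In young adults of this cross, 1–3 mg/kg CNO is lethal to females and tolerated by males, so your rehearsal would give false reassurance. Females develop labored breathing above about 0.01 mg/kg, regardless of estrous stage, and do not recover over several hours. Intrathecal CNO causes labored breathing too. Neither route has an established dose that is both safe and effective for them.

The harm comes from activating the hM3Dq receptor in the Piezo2 lineage, which extends well beyond the gut. Lung sensory neurons are one suspect, but that is unproven. Put the receptor only where you need it:

1. Genotype the colony and select Piezo2-Cre mice of both sexes without the hM3Dq allele. Mark any double-positive females so that nobody gives them a standard dose of any hM3Dq agonist.
2. Dilute 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry (Addgene 44361-AAVrg) into 20 µL of saline.
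3. Inject it into the muscle wall of the colon, 3 cm from the anus, at four sites along 1 cm.
4. Allow two months for expression.
5. Record baseline pressure amplitude during saline infusion. Give 2 mg/kg CNO intraperitoneally and record again, observing breathing throughout.
6. Collect dorsal root ganglia postmortem. Confirm that mCherry is present in T13–L2 and L6 and absent from L4.

With this approach, females avoid labored breathing and males become more sensitive. Females show no detectable sensitization, though a modest effect remains possible. Your males therefore serve as positive controls, and the histology tells you whether a flat female response reflects failed expression. Compare the sexes by testing the sex-by-treatment interaction, since significance in one sex alone does not demonstrate a difference.

Rewrite the protocol around the colonic injection, and add the two months to your schedule.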